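The two faces of a leaf can look alike and still give different water readings in a leaf clip. If you clip whichever face is handy, or pool data taken from different faces, you risk mistaking leaf orientation for water status.

In durum wheat flag leaves, the lower face reads wetter on some water indices, particularly those using 1600 nm, although it is the upper face that reflects less in the strong water bands near 1400 and 1900 nm. The lower face reflects less near 1600 nm in both irrigated and rainfed plants, and in irrigated plants it also reflects more in the near-infrared (NIR). Either difference raises an index such as (NIR − R1600)/(NIR + R1600), where R is reflectance. A possible explanation is that the faces differ in structure or composition, though water distributed unevenly through the leaf could also contribute.

1. **Record the face for every scan.** Keep the faces separate in your analysis, and find out which face was used before merging datasets.

2. **Keep any 1600 nm index to one fixed face.** These indices are among the most sensitive to water regime, so you need not discard them.

3. **If faces are mixed or unknown, use equivalent water thickness.** Fit the PROSPECT 5 leaf model to each spectrum to obtain this estimate of water per unit leaf area. It separates irrigated from rainfed plants with no detectable difference between faces. Agreement between faces does not establish accuracy, so if you need absolute water content, check a subset against (fresh mass − dry mass)/area.

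4. **Measure the gap in your own material.** Scan both faces of about 20 leaves from each of your wettest and driest treatments. For your index and for equivalent water thickness, compare the paired difference between faces with the difference between treatments. If the face gap is a meaningful fraction of the treatment gap, do not mix faces on that measure.

This pattern is known for non-senescent flag leaves during grain filling. For other species, leaf positions or growth stages, run step 4 before relying on either the direction of the gap or the agreement between faces in equivalent water thickness. For new measurements, scan one recorded face throughout. For scans whose faces are already mixed or unknown, choose equivalent water thickness over a 1600 nm index.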